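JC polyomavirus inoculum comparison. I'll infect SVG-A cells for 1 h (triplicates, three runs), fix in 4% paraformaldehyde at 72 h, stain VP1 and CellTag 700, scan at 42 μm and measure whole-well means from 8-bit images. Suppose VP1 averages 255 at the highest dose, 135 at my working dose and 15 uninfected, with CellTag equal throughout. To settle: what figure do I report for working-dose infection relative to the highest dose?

The natural calculation subtracts the uninfected background and gives (135 − 15)/(255 − 15), or 50%. Equal CellTag signals mean that normalising for cell number changes nothing. The calculation holds, however, only if pixel values remain proportional to VP1 fluorescence.

An 8-bit pixel cannot exceed 255. A whole-well mean of 255 therefore means that essentially every pixel is at the ceiling, so the highest dose has been clipped during scanning or export. Its real intensity could be slightly higher or several times higher. If it were 495 on the same scale, the ratio would be 25%, and if it were 975, the ratio would be 12.5%. Since infection varies across a well, pushing even the dimmest pixels to the ceiling suggests substantial clipping. The working-dose wells may also contain clipped bright pixels, so 50% is not a strict upper bound, although the denominator has probably lost much more signal.

No percentage should be reported from these images, and the true ratio is most likely below 50%. The original higher-bit-depth scans should be measured directly if they are unsaturated. Otherwise, the plates should be rescanned at lower sensitivity, with identical settings for all wells and histograms confirming that no pixels reach the ceiling. The figure to report is then background-subtracted VP1 per CellTag at the working dose divided by the same quantity at the highest dose, calculated within each run and described as relative VP1 signal.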